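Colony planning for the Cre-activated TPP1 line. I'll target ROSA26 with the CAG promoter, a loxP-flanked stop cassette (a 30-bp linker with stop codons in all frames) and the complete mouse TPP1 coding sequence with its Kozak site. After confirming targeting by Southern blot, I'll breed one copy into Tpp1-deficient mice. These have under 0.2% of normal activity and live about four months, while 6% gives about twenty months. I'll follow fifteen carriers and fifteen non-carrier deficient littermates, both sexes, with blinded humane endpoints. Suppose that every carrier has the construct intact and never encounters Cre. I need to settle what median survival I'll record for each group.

I need to work out whether this allele is actually off without Cre. Conventional lox-stop-lox cassettes work by terminating transcription, usually with several polyadenylation signals. This one contains only 30 bases with stop codons, so CAG will drive a transcript through the linker and the whole TPP1 coding sequence.

Stop codons act only on ribosomes that are already translating. Here the linker lies in the 5′ untranslated region, ahead of TPP1's own Kozak site and start codon. A scanning small subunit will pass over those stops and initiate normally, making full-length enzyme with its signal peptide. An intact construct on a Southern blot offers no protection against that.

Could the leader suppress translation enough anyway? The loxP repeats can form hairpins, and in one orientation loxP supplies upstream AUGs that could divert ribosomes. I would expect those features to reduce output, but leaky scanning and reinitiation usually leave some translation. To preserve the four-month phenotype, activity would have to stay down near 0.2% of normal, whereas just 6% gives about twenty months. With a promoter as strong as CAG, even a rough tenfold reduction would probably leave activity around or above that rescuing level. Secreted TPP1 is also taken up through mannose 6-phosphate receptors, which helps compensate for uneven expression in the brain.

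I therefore expect a median of about four months for the non-carriers and about twenty months or longer for the carriers, plausibly a near-normal lifespan of roughly two years, despite their never encountering Cre. The exact carrier figure depends on brain activity, but I would budget cages for at least two years. For a Cre-dependent line, I would first replace the linker with a true transcriptional stop, such as a triple SV40 polyadenylation cassette, and confirm that brain TPP1 activity without Cre matches the deficient background before starting the survival cohort.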